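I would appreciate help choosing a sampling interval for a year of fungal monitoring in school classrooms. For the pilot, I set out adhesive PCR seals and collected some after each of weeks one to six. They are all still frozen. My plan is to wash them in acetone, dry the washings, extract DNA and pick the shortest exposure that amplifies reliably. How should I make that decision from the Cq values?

Each Cq reflects both how many spores settled into the glue and how much of their DNA reached the reaction. Extracting dried acetone washings can lose all the signal, as can using ethanol, so even six weeks might falsely look too short. Fix the extraction before choosing an interval.

1. Bead-beat an unused seal and check that its adhesive stays in place, as that of Microseal 'B' does.
2. Process the seals themselves. Give each loosely folded 3 × 1 cm piece its own PowerSoil Pro tube with 800 µL of lysis buffer.
3. Beat three times for 45 seconds at 4.5 m/s with 15-second rests, then chill on ice. Repeat that set, chill, purify and elute in about 36 µL.
4. Before using your pilot samples, try this on tenfold spore dilutions with and without film. Yields should roughly match. No firm detection limit is established, so use your lowest consistently amplifying load.
5. Choose the shortest exposure at which several pieces per seal exceed that limit while blanks stay clean. Indoor catches can be much smaller than outdoor ones, so allow a margin.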